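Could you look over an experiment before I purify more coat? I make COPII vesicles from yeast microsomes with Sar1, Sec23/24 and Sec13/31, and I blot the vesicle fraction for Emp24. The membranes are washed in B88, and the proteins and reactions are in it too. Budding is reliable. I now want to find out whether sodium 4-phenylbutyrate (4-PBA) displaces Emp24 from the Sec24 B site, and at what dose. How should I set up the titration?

Your B88 contains about 150 mM acetate, roughly fifteen times a 10 mM dose of 4-PBA. Acetate binds the B-site arginines that recognize the carboxylates of both export signals and this weak drug. It could therefore lower baseline Emp24 capture and hide part of the inhibition, even while budding looks healthy.

Replace the potassium and magnesium acetate with their chlorides, keeping your usual pH, sorbitol and temperature. Give the microsomes their final wash in this buffer, resuspend them in it, and exchange all coat stocks into chloride. Titrate 4-PBA around 10 mM, adding NaCl so that sodium stays constant.

Include a yeast Sec24 B-site mutant to define complete blockade, and a reaction without coat for background. Blocking the site can lower vesicle yield, so divide Emp24's treated/control ratio by the mean ratio of several cargoes you have confirmed to be B-site-independent.

The size of acetate's effect on budding is not established. Check that your microsomes bud in chloride, then compare both anions at equal ionic strength, each with and without drug.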